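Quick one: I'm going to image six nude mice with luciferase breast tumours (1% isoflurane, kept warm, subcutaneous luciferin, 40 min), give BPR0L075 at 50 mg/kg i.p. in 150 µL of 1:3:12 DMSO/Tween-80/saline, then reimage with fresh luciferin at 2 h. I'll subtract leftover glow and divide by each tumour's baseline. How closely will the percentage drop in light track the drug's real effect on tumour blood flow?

I'll follow the luciferin. It leaves the skin depot, enters the blood, reaches the tumour and is oxidised using oxygen and ATP. Closing vessels cuts both substrate and oxygen, so light should fall with flow, though not in strict proportion. A surviving superficial rim is also seen better than the core, while trapped blood absorbs light. These effects could shift the percentage, but are unlikely to create or hide a major shutdown. At two hours, a tubulin agent should have killed too few cells to explain one.

Could the vehicle do it? I calculate about 9 µL of DMSO and 28 µL of Tween-80 per mouse. That is a substantial surfactant dose and could modestly alter blood pressure or luciferin absorption. But to rival a vascular disrupting agent it would have to remove most tumour perfusion two hours after intraperitoneal dosing, which seems unlikely in warm, lightly anaesthetised mice. Vehicle-only animals would size that contribution.

The first luciferin dose should have largely cleared, so subtracting its glow leaves little error.

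I expect a large drop in light that tracks the real loss of perfusion well in direction and approximate size. I'd compare the same window after each luciferin injection and report it as a perfusion index, without claiming that an 80% drop means exactly 80% less flow.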